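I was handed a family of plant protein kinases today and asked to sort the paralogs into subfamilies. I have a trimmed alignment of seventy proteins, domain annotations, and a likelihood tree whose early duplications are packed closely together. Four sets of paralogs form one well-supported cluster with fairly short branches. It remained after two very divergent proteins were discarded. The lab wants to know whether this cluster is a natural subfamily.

My first instinct is to approve it, but those short branches bother me. If the faster paralogs attract one another, these four could be left together just because they still resemble the ancestral kinase. Bootstrapping would reproduce that bias, and discarding two extremes leaves the moderately fast proteins in place. What I most need to learn is whether slowness alone picks out these four, measured without this tree.

I'll begin with a chi-square test of each protein's composition against the mean, remembering that a pass says nothing about rate. Next I'll tally unique substitutions at columns where only one or two sequences depart from an otherwise invariant residue. Two changes count only when clearly independent.

For a second measure, I'll generate 100 random sequences matching the alignment's length and average amino acid frequencies. Each gets its own parsimony run with the real proteins, using 20 random addition orders, and I'll note where it joins, stems included. Anything drawing 5% or more comes out, and I repeat. I must not stop early, because the worst branches hide the next tier. I expect about four rounds, switching to ranks once chance alone approaches 5%.

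Recent duplicates mask each other's divergence, so I'll redo both measures with the slowest protein from each remaining set. This time only single unique substitutions count, with a few outside proteins kept to define conserved columns. I'll refit likelihood branch lengths and compare terminals with internodes. Then I'll map the domains, since a shared binding partner could impose shared constraints.

If the four stay slowest, particularly with the next slowest as sister, or if domains predict the cluster, I'll say it cannot be told from artifact. If they're locally fastest, I'll suspect long-branch attraction. If the cluster cuts across these patterns and survives model and sampling changes, I'll accept it provisionally. These heuristics have had little validation and cannot disprove kinship, so I'll compare intron positions too.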